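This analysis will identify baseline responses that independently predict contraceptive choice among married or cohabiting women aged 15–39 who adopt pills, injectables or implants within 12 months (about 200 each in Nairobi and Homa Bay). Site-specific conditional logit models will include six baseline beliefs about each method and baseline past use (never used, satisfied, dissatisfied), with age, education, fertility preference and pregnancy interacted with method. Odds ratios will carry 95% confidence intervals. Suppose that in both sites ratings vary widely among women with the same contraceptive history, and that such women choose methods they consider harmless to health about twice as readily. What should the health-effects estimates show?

My first thought is that health beliefs might merely stand in for experience, since a woman who disliked injectables may both call them harmful and avoid them. For that to erase the association, ratings would have to follow past use closely. Here they vary widely among women with the same history, and the twofold preference appears within those groups, so adjusting for past use should leave it intact. Beliefs are also recorded before adoption, so they cannot be justifications of a choice already made.

Next I wonder about overlap with the other five beliefs. A method thought harmless may also be thought free of unpleasant side effects, and mutual adjustment could shrink the estimate or widen its interval. Removing it would require those beliefs to be near duplicates or to carry most of the association, and nothing given suggests that.

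I therefore expect a positive, independent association in both Nairobi and Homa Bay, with an adjusted odds ratio near 2 for a method rated harmless, or near 0.5 if coded as harmful. With about 200 women per site, a rough standard error of 0.25 to 0.3 on the log scale gives intervals around 1.1 to 3.5, probably excluding 1, though perhaps narrowly.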